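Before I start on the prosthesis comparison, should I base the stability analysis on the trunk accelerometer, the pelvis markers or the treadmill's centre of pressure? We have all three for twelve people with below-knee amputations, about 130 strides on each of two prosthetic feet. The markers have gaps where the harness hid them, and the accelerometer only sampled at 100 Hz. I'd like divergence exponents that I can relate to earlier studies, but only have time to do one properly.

Use the trunk accelerometer. It's widely used in earlier studies, and 100 Hz is plenty. Filling marker gaps can distort divergence, while centre of pressure has fewer comparators and directly reflects each foot's rollover shape.

1. Take the same number of consecutive strides from every trial, say 120, and resample to 12,000 points with little or no filtering.
2. Embed each axis with fixed settings, typically five dimensions and a delay near 10 samples, making mediolateral your primary outcome.
3. Use Rosenstein's method, fitting over 0 to 0.5 strides, or match your main comparison paper.
4. Compare feet within participants, checking that speeds matched.

Absolute exponents depend on processing, so compare the direction and relative size of effects across studies. Check for clipping or a slipped sensor first, as either would make centre of pressure my fallback.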